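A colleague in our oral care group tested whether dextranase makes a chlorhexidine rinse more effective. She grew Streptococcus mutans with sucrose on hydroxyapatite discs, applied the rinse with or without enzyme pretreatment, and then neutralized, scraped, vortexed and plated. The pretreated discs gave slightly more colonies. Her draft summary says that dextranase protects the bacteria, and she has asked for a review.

The claim of protection does not follow from these plates. S. mutans grown with sucrose forms glucan-bound aggregates that can withstand vortexing, and each produces one colony however many survivors it contains. Loosening the glucan could yield more colonies from fewer living cells.

The most useful next step is to compare the vortexed suspensions by microscopy. If the pretreated ones are finer, she should split neutralized, washed samples from every group and sonicate half gently until counts level off. She must confirm that a dispersed control culture loses no viability and that particle sizes, including chain lengths, now match.

The repeat should include vehicle (V), dextranase (E), chlorhexidine (A) and both (C), with cells in the discarded liquids counted. On mean log10 counts, a positive E − V suggests dispersal. She can also estimate (C − A) − (E − V) with a confidence interval. A negative value supports extra killing only if dispersal inflates counts similarly with and without chlorhexidine, which has not been validated here. For now, she should report higher recoverable CFU and leave the effect on killing open.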